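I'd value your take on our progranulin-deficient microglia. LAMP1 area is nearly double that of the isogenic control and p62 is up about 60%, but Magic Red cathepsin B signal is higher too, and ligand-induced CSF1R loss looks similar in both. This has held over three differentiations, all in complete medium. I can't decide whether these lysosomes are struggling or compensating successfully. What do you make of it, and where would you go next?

I'd lean toward partial compensation: an expanded lysosomal pool that keeps up at rest but may have little reserve. Magic Red can rise simply because there are more lysosomes, and CSF1R loss can reflect shedding as well as degradation. Even if CSF1R is degraded normally, cargo entering by another route may not be. The p62 is the ambiguous part, since both TFEB/TFE3 activation and poor clearance raise it.

I'd go in this order:

1. Normalize Magic Red to lysosomal area in your existing data. A lower ratio would hint at weaker activity per lysosome.

2. Measure flux, which is the deciding experiment. Compare complete medium with 2 to 4 hours of EBSS, each with and without 100 nM bafilomycin A1, and blot LC3-II and p62. Equal or greater buildup with bafilomycin than in controls supports compensation. A smaller increase only during starvation suggests limited reserve, while a smaller increase in both suggests they're already struggling.

3. Run qPCR for SQSTM1, GPNMB and CTSD on sister wells. Higher SQSTM1 mRNA with intact flux would explain the p62 through synthesis.

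4. Challenge them with myelin debris for 2 hours, wash, and follow clearance at 24 and 48 hours, normalized to initial uptake. Lipid cargo may expose a defect that protease assays miss.

If a defect appears, test rescue with recombinant progranulin. If everything holds, check GCase activity and BMP levels before calling them healthy, as both can fall with progranulin loss. To claim that receptor degradation is intact, you'd also want a second receptor with a different uptake route from CSF1R.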